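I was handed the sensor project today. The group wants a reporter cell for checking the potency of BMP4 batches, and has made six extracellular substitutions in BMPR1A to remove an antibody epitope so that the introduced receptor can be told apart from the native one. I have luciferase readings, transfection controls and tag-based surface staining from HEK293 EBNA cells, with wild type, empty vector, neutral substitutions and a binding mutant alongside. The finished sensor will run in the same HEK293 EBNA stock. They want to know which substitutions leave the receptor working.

These readings arise when a cell takes up plasmid, folds the receptor, carries it to the surface and converts ligand binding into luciferase. Each number therefore describes a receptor in a particular cell.

That would matter if I were classifying patient alleles. A production line can make a defective variant look normal in both signalling and staining, possibly by folding it better than other cells would. The evidence for that is limited, but I would want confirmation in disease-relevant cells and another non-production line before making a claim about a person.

Our sensor, though, will run in the very stock that was tested. I am not extrapolating to any other cell, and whatever help these cells give the receptor will still be there in use. I can analyse the data in the ordinary way.

First, I'll check that wild type gives a clear response above empty vector, since the native receptors will contribute some background. I'll also confirm from the run sheets that the cells were serum-starved and the DNA dose was below saturation.

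Second, I'll divide each luciferase reading by its transfection control and calculate (variant − empty vector)/(wild type − empty vector) at matching BMP4 doses.

Third, I'll use the spread of the neutral substitutions to define acceptable activity, making sure that the binding mutant falls well outside it.

Fourth, I'll inspect surface staining and unstimulated wells. A construct with high basal activity would leave too little range for a potency assay.

Finally, I'll rank the passing constructs by response range and reproducibility, and recommend the best one that has lost the epitope. My summary will say that it works like wild type in our sensor cells. I don't need to order any other cell lines.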